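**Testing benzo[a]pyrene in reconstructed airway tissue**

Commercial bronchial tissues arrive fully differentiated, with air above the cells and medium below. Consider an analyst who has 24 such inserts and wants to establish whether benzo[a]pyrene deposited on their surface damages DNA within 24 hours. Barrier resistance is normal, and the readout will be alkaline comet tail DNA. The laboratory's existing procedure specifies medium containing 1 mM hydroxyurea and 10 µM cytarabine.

These additives make adducts visible by preventing repair gaps from closing. Differentiated bronchial tissue tolerates less of them than monolayers do, and the specified amounts raise control damage enough to crowd the signal. The analyst should prepare twofold dilutions of the pair in basal medium, centered on 0.25 mM hydroxyurea and 2.5 µM cytarabine, plus an inhibitor-free condition. Each is tested with vehicle and roughly 0.57 µg/cm² benzo[a]pyrene. An acceptable dilution reveals damage without cytotoxicity or controls exceeding 20–30% tail DNA. Because the suggested center is not widely validated, this pilot decides.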